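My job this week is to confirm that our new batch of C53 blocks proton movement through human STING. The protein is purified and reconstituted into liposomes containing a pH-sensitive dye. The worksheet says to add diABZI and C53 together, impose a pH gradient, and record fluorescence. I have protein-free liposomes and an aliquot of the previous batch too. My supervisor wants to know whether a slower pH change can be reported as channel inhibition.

Seeing agonist and C53 on the same line makes me pause. In cells, that combination can hold STING in pre-Golgi puncta that still activate TBK1. LC3 lipidation may then vanish simply because STING never reaches the right membranes. Findings differ between labs, so for a cell experiment I would check trafficking by microscopy and add C53 after Golgi arrival, ahead of lipidation.

Here, though, purified STING already sits in the membrane whose permeability I am measuring. There is no ER or Golgi, and no transport step for C53 to interrupt. The dye reports the pH change directly. Staggering the additions would remove no ambiguity, so I will follow the worksheet.

I will run diABZI with vehicle, with new C53 and with old C53, keeping solvent concentration and the liposome preparation the same. Protein-free liposomes with and without compound will reveal background leak and any effect on the dye or bilayer. After subtracting that background, I will compare initial rates across replicates. If the new batch slows STING-dependent flux, I will report it as channel inhibition.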